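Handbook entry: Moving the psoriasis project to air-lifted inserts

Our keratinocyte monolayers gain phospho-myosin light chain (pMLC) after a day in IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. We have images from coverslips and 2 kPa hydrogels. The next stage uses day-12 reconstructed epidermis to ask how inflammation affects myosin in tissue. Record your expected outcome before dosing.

The usual approach is to let the soft gel predict the tissue, but matching stiffness can still give the wrong direction.

1. Predict lower pMLC at 24 hours. Upper layers carry it at junctions, which these cytokines weaken, although that explanation is unproven.
2. Stain untreated sections for phospho-Ser19 and phospho-Thr18/Ser19 MLC, because the first is mainly basal and the second outlines suprabasal cells.
3. Calculate background-subtracted treated/control intensity within each model, since pooling would hide opposing responses.
4. Repeat with independent inserts, because evidence for the reversal is limited.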